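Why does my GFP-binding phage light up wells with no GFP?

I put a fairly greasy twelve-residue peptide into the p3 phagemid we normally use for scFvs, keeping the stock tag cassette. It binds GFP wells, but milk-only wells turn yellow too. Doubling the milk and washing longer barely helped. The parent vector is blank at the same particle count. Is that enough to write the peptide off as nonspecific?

Not yet. A greasy peptide and a long tagged linker can produce background together, so a blank parent vector doesn't convict the peptide.

Replace the cassette, including any amber codon, with three alanines leading straight into p3. Run old and new phage in particle-matched dilutions on GFP and milk alone, including peptide-free versions of both, and detect with anti-phage antibody.

Keep the peptide if the milk signal fades and GFP binding survives. If it still sticks, examine plastic and milk binding. The evidence behind this is sparse, so let that plate decide.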